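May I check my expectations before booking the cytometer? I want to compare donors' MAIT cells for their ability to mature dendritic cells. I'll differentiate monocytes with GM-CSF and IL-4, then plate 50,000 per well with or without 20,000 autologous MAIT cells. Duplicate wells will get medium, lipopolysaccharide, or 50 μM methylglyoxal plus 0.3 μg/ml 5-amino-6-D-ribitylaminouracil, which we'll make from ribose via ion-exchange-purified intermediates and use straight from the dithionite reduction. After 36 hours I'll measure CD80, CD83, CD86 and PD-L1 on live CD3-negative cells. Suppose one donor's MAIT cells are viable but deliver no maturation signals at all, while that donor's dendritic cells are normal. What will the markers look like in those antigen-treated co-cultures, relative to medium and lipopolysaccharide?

I'd expect all four markers to sit near medium levels, well below lipopolysaccharide, since the antigen works through MAIT cells and these give no help. Could the homemade preparation mature dendritic cells directly, through endotoxin, say? It is chemically synthesized, with no bacterial source material, and 0.3 μg/ml is only about 1 μM, so a millimolar stock gets diluted roughly a thousandfold or more. That should leave stray endotoxin from water or resin too dilute to matter, and dithionite residues at only micromolar levels. Your antigen wells without MAIT cells would reveal any direct effect anyway. So CD80, CD83, CD86 and PD-L1 should look essentially like medium, with only lipopolysaccharide clearly raising them.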